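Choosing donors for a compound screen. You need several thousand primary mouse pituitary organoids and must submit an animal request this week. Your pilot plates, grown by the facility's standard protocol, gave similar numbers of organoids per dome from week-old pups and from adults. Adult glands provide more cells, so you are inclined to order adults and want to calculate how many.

**Likely problem:** If the pilot used factor-rich adult medium, it undervalued the pups. That formulation holds back neonatal organoid formation, so both your donor choice and your animal numbers may be wrong.

**Fix:** Repeat the pilot with three or more independent preparations per age. Grow half of each in the standard medium. Give the other half the same supplemented base with just RSPO1, EGF, SB202190 and cholera toxin at unchanged concentrations. Seed 10,000 cells per dome and count on the same day, before passage. In the lean medium, expect pups to outyield adults by tens of times per cell.

For each age and medium, calculate:

Animals needed = organoids required ÷ (cells recovered per animal × organoids per cell seeded).

Round up and allow for variation between preparations.

**Verify:** Adult yield should be similar in both media, and organoids should be SOX2-positive and hormone-negative. Support for the recipe is narrow, so order from your own measured yields. Also confirm that neonatal tissue suits the biological question behind your screen.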